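When you compare image encodings for a visual compass, which recovers heading by rotating a panorama to match a stored view, raw greyscale can be a misleadingly weak baseline. In a simulated tussock habitat with level, unobstructed views, it is about the worst encoding. Yet at 1°/px, the same pixels with the sky zeroed match Canny edges and beat wavelets. Comparing only against raw greyscale would credit feature extraction with a gain that a simple pixel adjustment also delivers.

One possible explanation is that strong sky contrast makes the match follow nearby silhouettes, which shift most with displacement. Alternatively, the thresholding used to remove sky may help by changing contrast across the scene. Zero is not established as the best value.

For real skies or other vegetation, choose your baseline with a quick check. Inspect the sky mask to see which pixels it selects. Then take a few dozen views with known headings, displaced far enough to cause some failures. Compare raw greyscale, sky set to zero and sky set to the mean terrain intensity, and keep whichever fails least. When the sky is absent or already zero, zeroing it changes nothing, though other contrast adjustments might still help.

One way to score encodings is the sideways displacement at which 10% of locations have heading errors above 22.5°. Try 0.5, 1, 2 and 4°/px, then add 5° and 10° of pitch and roll, and an obstruction.

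Expect these conditions to change the winner. In the simulated habitat, sky-adjusted pixels usually win under roll, but lose to wavelets under strong pitch and suffer badly from obstruction. Canny edges handle obstruction best at 1 to 4°/px, but collapse under slight pitch at coarse resolutions.

For wavelets in such scenes, use first-level vertical Haar detail magnitudes at 0.5°/px, which beat pixels and edges at that resolution in most conditions. Their advantage in level, unobstructed views comes from fine detail rather than smoothing, and downsampling removes it. In those views, horizontal details are the better wavelet choice at coarse resolutions, but in an indoor arena they tend to do worse than other orientations.

Whenever your images contain sky, report sky-adjusted pixels alongside raw greyscale, treating stored and current views alike. Credit an encoding only where it beats the stronger pixel baseline at the same resolution and under the same conditions.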